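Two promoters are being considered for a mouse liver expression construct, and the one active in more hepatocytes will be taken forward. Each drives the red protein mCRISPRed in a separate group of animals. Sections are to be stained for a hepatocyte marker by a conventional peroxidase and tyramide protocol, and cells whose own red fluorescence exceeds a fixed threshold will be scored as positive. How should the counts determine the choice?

Let a cell's background-subtracted brightness be I, and let staining preserve a fraction r. The cell is counted when rI exceeds the threshold T, so the effective threshold is T/r.

The conventional peroxide block lowers r. After 15 minutes at room temperature in only 0.3%, expect mCRISPRed to lose roughly half its signal, although evidence is limited and fixed tissue may differ. The effective threshold then doubles, and a broadly active but weak promoter can lose to a patchy, strong one. With LSSmScarlet variants, r can reach zero, which no rescaling can correct.

A fair choice therefore requires r near one, so omit the block and detect the marker with a far-red fluorescent secondary. If tyramide is essential, pilot it unblocked with short development, since its buffer also contains peroxide. If a control lacking the peroxidase conjugate shows that blocking is necessary, image the reporter first and register the images.

Measure r = I(after)/I(before) in the same cells at identical settings, alongside a buffer-only section. Once dim cells demonstrably persist, choose the promoter with the larger positive fraction.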